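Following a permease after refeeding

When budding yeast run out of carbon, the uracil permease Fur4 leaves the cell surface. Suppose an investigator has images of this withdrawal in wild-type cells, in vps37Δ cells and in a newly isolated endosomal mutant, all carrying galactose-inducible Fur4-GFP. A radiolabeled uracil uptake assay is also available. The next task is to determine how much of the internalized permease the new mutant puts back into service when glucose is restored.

The customary way to follow existing protein is to stop translation with cycloheximide. Here that precaution can abolish the process under study. Although vps37Δ cells normally return Fur4 to the surface within an hour, they show no detectable recycling in 0.1 mg/ml cycloheximide. New synthesis should therefore be limited through the promoter.

1. Induce with galactose for about 90 minutes, repress with glucose for 20 minutes, and record uptake.
2. Withhold carbon until the surface signal disappears, which takes about an hour.
3. Divide each culture between glucose alone and glucose with cycloheximide.
4. Collect images and uptake readings after 3, 10, 30 and 60 minutes. Calculate activity as 100 × uptake / pre-starvation uptake.

Read recycling from the glucose-only samples. The positive control is vps37Δ, because wild-type cells deliver the permease to the vacuole. The treated samples test whether the block holds in the new mutant. If it does, the drug can later be used to examine internalization with return suppressed.

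The block is established for only one cargo, mutant and dose, over one hour. Its mechanism is unknown, so it does not prove that recycling needs a newly made protein.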